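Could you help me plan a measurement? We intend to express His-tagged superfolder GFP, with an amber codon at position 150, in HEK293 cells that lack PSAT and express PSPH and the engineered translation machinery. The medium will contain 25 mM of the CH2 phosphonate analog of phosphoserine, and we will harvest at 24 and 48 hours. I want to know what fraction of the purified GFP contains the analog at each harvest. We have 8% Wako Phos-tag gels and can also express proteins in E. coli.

Your cells will make a mixture, because the amber codon is read sometimes with the analog and sometimes with glutamine. On your gels, the analog protein runs far above the serine and phosphoserine forms, and the glutamine protein runs with those two in a short run. The phosphonate's higher second pKa would predict an intermediate band that takes a long time to resolve, but following that prediction would have you searching too low in the lane.

1. Make three GFP standards in E. coli, with serine, phosphoserine and the analog at position 150. The analog form shows the same large shift from either host.

2. Purify GFP from both harvests. Load similar amounts beside the standards, keeping within the linear range of your stain.

3. Start with the manufacturer's setting of 25 mA for 100–120 minutes. Judge the time by the standards. The run is long enough when the analog is clearly apart, even though serine and phosphoserine still co-migrate. Continuing until they separate adds nothing to this measurement and may make the analog band diffuse.

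4. Stain and image the whole gel. In each sample, find the high band level with the analog standard, and measure it and the lower band after subtracting background.

5. Calculate the incorporated fraction as upper / (upper + lower). At 25 mM, expect something in the region of one half, and don't treat the remaining lower band as a failed experiment or assign it to serine or phosphoserine from its position.

6. Run an aliquot on ordinary SDS-PAGE. The shift depends on the Phos-tag gel, so the two bands should collapse into one.

7. Confirm the residue at 150 by tandem mass spectrometry.

Reserve a longer run for any later question about phosphoserine versus serine. For comparing your two harvests, use the short run and report the upper fraction for each.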